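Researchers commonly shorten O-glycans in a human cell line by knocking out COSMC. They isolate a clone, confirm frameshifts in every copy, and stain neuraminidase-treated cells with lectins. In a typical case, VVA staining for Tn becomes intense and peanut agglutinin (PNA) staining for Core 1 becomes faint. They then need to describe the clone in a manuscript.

**Do the frameshifts justify writing "Core 1-free"?** They do not. COSMC2, once dismissed as a pseudogene, appears to be a weak second chaperone for the Core 1 synthase, C1GALT1. Write "strongly reduced."

**Can the faint staining be called background?** That requires a control. Stain a matched C1GALT1 knockout at identical, sensitive settings. Anything above its level is probably Core 1.

**How is the source tested?** Remove COSMC2 as well and see whether the excess disappears. Check each line, since this explanation rests on lectin staining in few cell types.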